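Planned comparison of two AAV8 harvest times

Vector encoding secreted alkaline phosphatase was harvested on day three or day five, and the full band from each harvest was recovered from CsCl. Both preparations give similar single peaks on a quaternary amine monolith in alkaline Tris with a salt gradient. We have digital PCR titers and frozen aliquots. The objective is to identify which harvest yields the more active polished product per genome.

Before ranking the harvests, we will rerun both with 10 mM MgCl₂ throughout equilibration, washing, and elution. Their present resemblance may reflect poor selectivity, since full capsids with VP1 N-termini turned outward survive CsCl and largely comigrate with the rest when magnesium is missing. Whether 2 mM would suffice is unknown. For each harvest, we will quantify genomes in any resolved late peak, exclude it, and promptly neutralize all fractions. Main pools will be ranked across matched genome doses. Late fractions will be assayed too, because their reduced activity remains tentative.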